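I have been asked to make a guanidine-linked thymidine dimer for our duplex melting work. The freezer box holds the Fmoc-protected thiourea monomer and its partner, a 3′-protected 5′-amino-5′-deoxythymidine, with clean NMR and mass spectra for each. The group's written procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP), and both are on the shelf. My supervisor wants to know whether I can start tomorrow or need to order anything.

Iodine and base turn an Fmoc-thiourea into a carbodiimide, and the products depend on which amine captures it. I should therefore look at what the base will be competing against. When the intended partner is a secondary amine, such as a morpholino ring NH, TMP takes a share despite its bulk, and its adducts become the main side products. That would call for a large excess of N-ethylmorpholine in its place.

My partner, though, is a 5′-amino nucleoside, which is a primary amine. This is the ordinary deoxynucleic guanidine coupling for which the TMP procedure works. An accessible primary amine captures the carbodiimide readily, so I have no reason to change the base.

I will follow the procedure as written, with dry solvent and the stated amount of TMP. As with any batch, I will confirm the product by LC-MS, looking for a neutral mass equal to the two starting materials added together, less 33.99 Da. I can tell my supervisor that nothing needs ordering and that I will start tomorrow.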